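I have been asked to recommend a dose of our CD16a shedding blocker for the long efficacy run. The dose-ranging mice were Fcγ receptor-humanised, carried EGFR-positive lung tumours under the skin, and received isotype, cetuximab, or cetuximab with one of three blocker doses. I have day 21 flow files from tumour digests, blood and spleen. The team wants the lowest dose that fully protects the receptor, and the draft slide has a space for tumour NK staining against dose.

Before ranking doses, I need a readout that tracks cleavage. Tumour staining also reflects synthesis and internalisation, so an effective combination can leave NK cells and macrophages there with less CD16a. Receptor engagement and TGF-β might explain that, though it is unproven. That slide could make me reject the best dose.

I will build the curve from blood NK cells. After confirming that our CD16 clone does not compete with the blocker, I will gate live CD45⁺CD3⁻NK1.1⁺ singlets, exclude myeloid cells and keep CD16 out of the gating. With the fluorescence-minus-one threshold, each mouse gives 100 × CD16a⁺ NK cells / all NK cells.

Cetuximab alone must fall below isotype, or there is nothing to rescue. That is also why I will skip blood monocytes, which may lose none. Then I will compare each combination with cetuximab alone and propose the lowest dose at which rescue levels off.

The evidence for this tissue contrast is narrow, so I want those differences confirmed in a pilot before we fix an acceptance limit.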